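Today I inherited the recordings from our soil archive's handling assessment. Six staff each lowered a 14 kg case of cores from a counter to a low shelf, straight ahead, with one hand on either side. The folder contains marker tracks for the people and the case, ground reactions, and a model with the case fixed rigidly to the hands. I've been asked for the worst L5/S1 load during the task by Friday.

Weight moves between a surface and the hands gradually, so the case's first movement needn't mean that anyone is fully holding it. Fixing it to the hands ignores this, however detailed the model. My worst load will probably lie in the first or last quarter of handling, where it could be up to roughly 25% high, and early at the counter or late at the shelf.

I have no handle forces, so my best evidence is the vertical pelvis residual, the force the solver invents to balance things. I'll mark each lowering from the case's height, quarter it, and lay the residual alongside the early and late spinal peaks. I want its maximum below 5% of peak net external force. I'll check RMS against its own 5% limit too, but a quiet middle could earn that pass.

On Friday I can give the mid-phase loads with reasonable confidence, making clear that they aren't the maximum. I'll label unverified transfer peaks as uncertain in size and timing, and probably high. Other labs don't all see this pattern, so I should request instrumented trials to test it here before anyone applies an injury threshold.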